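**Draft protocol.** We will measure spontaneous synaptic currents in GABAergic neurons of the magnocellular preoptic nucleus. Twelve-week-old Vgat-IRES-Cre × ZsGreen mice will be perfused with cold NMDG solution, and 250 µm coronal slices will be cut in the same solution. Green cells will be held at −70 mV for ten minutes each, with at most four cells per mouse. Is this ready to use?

**Comments.** Poor survival is the familiar concern with adult slices, and your NMDG procedure already addresses it. What remains is the gap between when a cell may have been marked and when it is studied. A permanent marker keeps reporting a gene long after that gene falls silent, so the marked population can be broader than the one that currently expresses it.

In this part of the brain, your cross can label most cholinergic neurons, probably as a legacy of development. Their synaptic inputs would enter your averages as GABAergic data. ChAT-Cre crosses generally equal virus in specificity here, subject to ChAT staining, but Vgat-IRES-Cre calls for virus. Outcomes are not uniform across labs, so the revision includes validation.

1. Inject about 30 nl of AAV10-hSyn-DIO-mCherry into eight-week-old driver-only mice, at coordinates confirmed in a pilot. Include Cre-negative littermates.
2. Allow four weeks for expression.
3. Check that the littermates have essentially no label. Otherwise, lower the titer or change the batch.
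4. Confirm Vgat in red cells by in situ hybridization, and check that ChAT overlap is rare.
5. Patch red cells away from the track, filling them with biocytin to confirm their identity afterward.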